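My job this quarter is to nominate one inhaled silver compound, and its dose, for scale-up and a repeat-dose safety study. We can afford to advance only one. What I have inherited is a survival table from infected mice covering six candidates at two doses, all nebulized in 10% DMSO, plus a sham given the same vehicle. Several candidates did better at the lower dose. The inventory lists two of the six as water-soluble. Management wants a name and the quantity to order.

The order depends on the dose, and the dose depends on whether this table reflects the compounds or their pairing with DMSO. I can't tell yet. That solvent seems able to strip a soluble silver compound of most or all of its high-dose benefit, making the lower dose look best. The sham tells me only about DMSO without drug. If I simply pick the top row, I may spend our whole budget on the wrong candidate or too low a dose.

I can't adjust the old numbers either, because the evidence is too slight to supply a correction factor. I need a confirmation run.

Above all, I'll test the two soluble candidates in sterile water at both doses. I'll dissolve the other four in DMSO and dilute them to the lowest single percentage that holds all their top doses. Each vehicle gets a simultaneous infected sham, with about 1 mM phosphate buffer if the blank needs ions to make a mist.

The soluble pair will appear in DMSO only as bridging arms. I'd like both doses, but if the animal allowance is tight I'll protect the high-dose bridges, since that is where I expect trouble.

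I'll score each arm as its survival minus its own sham's survival. The DMSO score minus the water score, with a confidence interval, gives me the interaction at each dose. I'll also compare the shams and test dose by vehicle in a survival model, remembering that similar shams and a large p-value from a few mice settle nothing.

If the bridges show a gap, I'll identify a leader within each vehicle and choose between them explicitly as formulations. Any candidate that still worsens with dose in DMSO gets an airway cell toxicity assay and consideration for nanoparticle delivery before I cut it. If the intervals exclude a gap that matters, a shared ranking is defensible.

My nomination will specify compound, dose and vehicle together, and I'll calculate the order from that.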